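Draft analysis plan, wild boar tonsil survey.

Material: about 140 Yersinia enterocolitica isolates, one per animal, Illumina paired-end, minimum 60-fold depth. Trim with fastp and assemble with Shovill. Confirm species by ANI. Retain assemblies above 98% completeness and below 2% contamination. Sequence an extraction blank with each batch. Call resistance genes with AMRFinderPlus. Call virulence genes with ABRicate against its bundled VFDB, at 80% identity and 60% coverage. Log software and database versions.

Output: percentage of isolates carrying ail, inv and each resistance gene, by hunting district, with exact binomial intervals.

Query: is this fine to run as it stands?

Is the sequence quality adequate? I think so. The depth and assembly filters make missed chromosomal genes uncommon. ANI excludes related species, and the blanks address contamination. One isolate per animal avoids double counting. Small districts will give wide intervals, but exact intervals will show that.

Could a gene be present and still go uncalled? ABRicate compares nucleotides, and its bundled VFDB is a core set with few representatives of each factor. A Yersinia gene may be represented by a copy from Y. pestis or Y. pseudotuberculosis. Does that matter here? It could, because both ail and inv differ substantially between those species and Y. enterocolitica. A true copy could fall below 80% identity. Invasin also differs in length. Relaxed coverage would not rescue a hit that fails on identity. I am not sure which alleles your installed version holds, and logging the version will not answer that.

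Would anyone notice the error? For inv, perhaps, since nearly all Y. enterocolitica carry it. For ail, perhaps not. Wild boar often carry biotype 1A, which usually lacks ail. A false zero could look believable while hiding the pathogenic isolates.

Are the resistance calls exposed in the same way? Much less so. AMRFinderPlus searches at the protein level against a broad curated collection, so I would leave that step alone.

My verdict is that the virulence step needs one change before you run it. I see a real risk of false negatives, though it depends on the bundled references. Call ail and inv against a small custom database of Y. enterocolitica alleles, covering pathogenic lineages and biotype 1A. Then confirm that the pipeline recovers both genes from known positive genomes, such as strain 8081 and a 4/O:3 strain, before calculating district percentages. The rest can run as drafted.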